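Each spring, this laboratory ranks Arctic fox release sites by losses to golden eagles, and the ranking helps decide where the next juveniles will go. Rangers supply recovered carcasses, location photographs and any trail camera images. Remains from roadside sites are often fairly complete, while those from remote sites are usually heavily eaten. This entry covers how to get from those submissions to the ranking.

Eagles and corvids can eat away fatal wounds within hours. A ranking based on wounds alone can therefore make sites with stripped carcasses look safer than they are. The first step matters most for those sites.

1. Examine the mouth before the head is repositioned or skinned, because a fox that bit an eagle may retain feathers after its wounds are gone. Log whether the jaws are closed, which makes later entry of material less likely. Open them and search the teeth, cheeks, tongue and throat.
2. Photograph feathers as found, extract them with clean forceps and store them dry. Package feathers from the ground separately, since position gives the find its meaning. Retain foreign hair, although its usefulness is unproven.
3. Swab wound margins for DNA before cutting, to limit contamination.
4. Skin the head, neck and forequarters. Focus on the upper neck and shoulders, and turn over loose skin. Hemorrhage around a puncture shows injury during life. Distinguish talon wounds from the paired holes and crushing left by canine teeth.
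5. Examine the skull, but keep eagles under consideration if it is unmarked, because they need not puncture it.
6. Check severed ribs for tooth marks, because eagles also cut ribs. Such damage, like bare bone, identifies only a feeder.
7. Submit feathers for specialist or DNA identification, because prey birds and scavengers are other possible sources.
8. Enter eagle predation for hemorrhagic talon wounds, probable eagle predation for eagle feathers in the mouth with no indication of another killer, and undetermined for feeding signs alone. A featherless mouth excludes nothing. Ample fat weighs against starvation but does not establish predation.
9. Compare entries with tracks, evidence of struggle and camera images. These criteria rest on few cases and have not been validated against mammal kills or scavenged remains.
10. Rank the sites twice, including and then excluding probable cases, and show undetermined deaths alongside. Apply no correction factor, because none is established. If the order changes, report the ranking as uncertain.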